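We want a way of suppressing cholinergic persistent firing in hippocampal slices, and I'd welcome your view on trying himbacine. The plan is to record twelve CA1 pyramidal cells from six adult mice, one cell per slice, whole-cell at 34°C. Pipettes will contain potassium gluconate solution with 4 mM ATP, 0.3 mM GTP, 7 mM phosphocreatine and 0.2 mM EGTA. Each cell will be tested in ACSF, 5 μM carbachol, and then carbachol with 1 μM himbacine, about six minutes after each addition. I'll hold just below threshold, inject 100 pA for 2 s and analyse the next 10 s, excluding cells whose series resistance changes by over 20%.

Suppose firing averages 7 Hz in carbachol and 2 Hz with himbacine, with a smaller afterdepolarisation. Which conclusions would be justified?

My first question is whether firing would fade anyway, since himbacine always comes last. Small molecules exchange with the pipette within a few minutes, while the final test falls roughly 15 to 20 minutes after break-in. However, ATP, GTP and phosphocreatine are continuously supplied, supporting G proteins and PIP2 resynthesis, and 0.2 mM EGTA should leave calcium signals largely intact. Rundown or desensitisation would have to remove about 70% of the response in six minutes, a half-life of just over three minutes. That seems unlikely with this internal solution and modest carbachol, although a few cells left in carbachol alone would measure any smaller drift.

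Next I compare delivery with the wait. Assuming a 1 to 2 mL chamber and roughly 2 mL/min, six minutes gives several bath exchanges. Penetration into the slice may lag, but that would understate the block.

Then I consider which receptors are occupied. Himbacine's dissociation constants are roughly 10 nM at M2 and M4, and around 100 nM at M1 and M3. At 1 µM, I estimate 99% and 90% occupancy respectively, before competition from carbachol. Even at M1, that is about a tenfold shift, making 5 µM carbachol act like 0.5 µM. This alone could explain a fall to 2 Hz. It matters for naming a subtype, but does no harm to the aim of suppressing firing.

I would conclude that 1 µM himbacine substantially suppresses carbachol-induced persistent firing, by about 70% here, and reduces the accompanying afterdepolarisation, consistent with muscarinic antagonism. With comparable pre-step voltages, the plan is a reasonable test of the tool you want. I would describe the suppression as partial, and would not attribute it specifically to M2 or M4 receptors or to any particular downstream channel.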